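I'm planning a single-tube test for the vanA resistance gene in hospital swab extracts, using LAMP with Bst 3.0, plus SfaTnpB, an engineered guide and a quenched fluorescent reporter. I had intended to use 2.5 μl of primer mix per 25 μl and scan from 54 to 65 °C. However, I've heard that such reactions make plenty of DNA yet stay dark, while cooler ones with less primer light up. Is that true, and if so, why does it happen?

Yes. With primers and polymerase at full strength, this pair amplifies well at 54–65 °C and gives no reporter signal. It detects best at 46–48 °C in a diluted mix with less primer.

LAMP primers and polymerase together inhibit SfaTnpB. From 60 °C upward, much of the failure most likely comes from heat further weakening that inhibited enzyme. The darkness near 54 °C is harder to account for, since the nuclease on its own works to about 55 °C. Perhaps surplus amplicon suppresses it, or perhaps its complex with the guide is unstable in that mix.

Here is how to set up your test.

1. Lower the primer mix to 1.0–1.5 μl per 35 μl, about a third of the share you planned. Going far below that loses signal.
2. For each tube, combine 1.2 μl primer mix, 1 μl Bst 3.0, 3.5 μl dNTPs, 2.5 μl amplification buffer, 1.5 μl MgSO4 and 2.5 μl 10× FastDigest Buffer. Include SfaTnpB at 250 nM, guide at 750 nM and reporter at 250 nM, with template and water to 35 μl.
3. Incubate for 40 minutes at 48 °C, then for 5 minutes at 80 °C. If you scan, include 46 °C and also 44 °C, in case the optimum is lower.
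4. Judge by fluorescence across a vanA dilution series, with no-template controls. Expect to reach a few copies per microlitre.
5. Test related non-targets, and compare real swab extracts against qPCR.

Don't discard a bright reaction because its gel lane lacks a ladder. The likeliest reason is that detection takes very little amplicon, although the nuclease might also be digesting the product. Start your vanA assay at 48 °C with reduced primers, and let the reporter decide.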